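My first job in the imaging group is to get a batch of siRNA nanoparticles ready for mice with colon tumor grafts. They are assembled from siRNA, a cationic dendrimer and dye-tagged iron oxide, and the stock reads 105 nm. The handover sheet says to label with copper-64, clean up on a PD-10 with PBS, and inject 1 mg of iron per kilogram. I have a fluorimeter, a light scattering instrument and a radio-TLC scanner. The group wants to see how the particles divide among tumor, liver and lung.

A PET signal appears wherever labeled material comes to rest, whether tissue has taken it up or it has simply jammed in a capillary. Our 105 nm reading describes the stock before cleanup. Running electrostatic complexes through a PD-10 in PBS can create aggregates around a micron across, perhaps through resin contact and weakened charge repulsion. Injecting straight from the pool could therefore exaggerate lung uptake, and TLC would give me no warning.

So the syringes must be filled from filtered material, at volumes based on its measured concentration.

I'll condition the column with about 25 mL of PBS, add the labeling mixture, and elute in 0.2 mL portions. After reading each for dye and activity, I'll merge the strongest ones where both signals overlap, around 1 mL altogether. That goes through a sterile 0.22 µm PVDF syringe filter, which should let me keep roughly four parts in five.

Next I'll check radiochemical purity, count a known volume of filtrate, and compare its fluorescence with a dilution series of our particles. I can't borrow the stock value, which may be twenty times higher. Volume equals dose per kilogram times mouse mass over filtrate concentration. If I had 0.2 mg of iron per milliliter, a 20 g mouse would need 0.1 mL. I'll make sure the actual volume meets our animal protocol and holds enough activity to image.

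Before any of this, I'll practice with ordinary copper and take size readings after labeling, desalting and filtering. The final sample needs a lone peak and polydispersity below about 0.3, and an agarose gel should show released siRNA only in the heparin lane. Should the main peak approach 200 nm, I'll reduce chelator loading before relying on the filter. The lung benefit hasn't been directly established, and recovery may differ with our dendrimer, so I'll assay before and after filtration.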